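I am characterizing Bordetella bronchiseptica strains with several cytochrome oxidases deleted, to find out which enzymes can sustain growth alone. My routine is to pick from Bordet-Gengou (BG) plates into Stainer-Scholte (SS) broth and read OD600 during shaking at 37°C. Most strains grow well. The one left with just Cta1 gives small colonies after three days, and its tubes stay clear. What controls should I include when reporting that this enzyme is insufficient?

Your mutant makes colonies, so Cta1 is already supporting growth on one medium. The clear tubes follow a simultaneous switch from undefined to defined nutrients and from plate to liquid. Cta1-only cells fail at that transfer, although they grow about normally in broth after a passage on SS agar. Hold the conclusion until you have tried this.

Make plates from your supplemented SS recipe plus 1.5% agar. Restreak typical hemolytic BG colonies of mutant and wild type once, and watch daily at 37°C, allowing perhaps two or three days. Have fresh BG colonies ready at the same time. Then inoculate broth at matched density from each kind of plate, in triplicate, and follow OD600 and viable counts.

If the mutant grows only from SS plates, its earlier failure points to culture history. Sequence that culture and its parent to check for a suppressor, and use the SS route for your whole panel. If both inocula fail while wild type grows, suspect a real defect in this broth. The effect is unexplained and known only qualitatively in one background, which makes your own check important.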